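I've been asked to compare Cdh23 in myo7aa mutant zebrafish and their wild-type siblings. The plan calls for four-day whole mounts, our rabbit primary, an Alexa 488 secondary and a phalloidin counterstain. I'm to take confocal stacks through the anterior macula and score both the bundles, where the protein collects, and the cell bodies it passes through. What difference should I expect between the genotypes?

I'd be using one stain for two very unequal pools, a place where material accumulates and a place it only crosses. Detection that suits the first can leave the second below background in every sample. Meanwhile, even faulty delivery can stock the destination well enough to label it. Normal and defective cells then look much alike.

Here that means green bundles above dark cell bodies in both genotypes. I'd be tempted to write that Myo7aa makes no difference to Cdh23 distribution, with the bundles reassuring me that the stain had worked. Yet the cell-body pool is sharply reduced in these mutants. I couldn't have deduced that direction, but I can see why this stain would hide it.

A conjugated secondary can miss cell-body Cdh23 even in wild type, so I need amplification. After the primary, I'll wash, postfix and reblock, then apply biotinylated anti-rabbit at 1:250 overnight at 4°C. Next come premixed avidin and biotinylated peroxidase, each 1:100 in azide-free block, for 25 minutes, and fluorescent tyramide at 1:50 for about 20 minutes, with washes between. I'll tune this on wild type, check it against no-primary and Cdh23-deficient larvae, and develop both genotypes identically. The Alexa stain will go on a parallel set, for scoring bundles only.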